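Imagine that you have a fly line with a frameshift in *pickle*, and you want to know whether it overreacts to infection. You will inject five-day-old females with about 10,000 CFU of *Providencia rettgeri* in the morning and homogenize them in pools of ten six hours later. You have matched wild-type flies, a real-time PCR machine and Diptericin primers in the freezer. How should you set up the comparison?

Order primers for *Attacin D*, and make it the transcript on which you decide. That choice matters more than anything else you will do. With this infection at this hour, a female without Pickle makes more *AttD* than an infected normal female, but she makes no extra *DiptA* or *DiptB*. The same goes for a female without Pirk. Use only what is in the freezer, and you will declare a real regulator irrelevant. Perhaps the Diptericins are already running flat out, although that explanation is unproven.

Why not *Defensin*? Pickle only holds back transcription that Relish drives on its own. After *P. rettgeri*, *Defensin* listens to Toll as well as Imd, so it catches Pirk loss and overlooks Pickle loss. *AttD* listens only to Imd here.

Now lay out the experiment. You need wild type, your frameshift and a line known to be derepressed, such as a *pirk* mutant. That third line is there because results differ from one lab to another, and you must check the readout in yours. Inject several pools of each, and leave several unchallenged. Make cDNA from each pool, and use it to measure *AttD*, *DiptA*, *DiptB* and a reference gene.

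For each target, subtract the reference Ct from the target Ct. From that number, subtract the corresponding average for infected wild type. You now have ΔΔCt, and with efficient primers, two raised to minus ΔΔCt is your relative expression. A normal infected fly sits at one.

Look at *pirk* before you look at your own line. If nothing is above one, move the time, the dose or the transcript and run it again. If the Diptericins are up, keep them alongside *AttD*. And if *AttD* is up, go on to your frameshift. When its *AttD* also exceeds one, confirm that over a deficiency or by rescue to rule out background, and then call the line hyperactive, even with perfectly ordinary Diptericins.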